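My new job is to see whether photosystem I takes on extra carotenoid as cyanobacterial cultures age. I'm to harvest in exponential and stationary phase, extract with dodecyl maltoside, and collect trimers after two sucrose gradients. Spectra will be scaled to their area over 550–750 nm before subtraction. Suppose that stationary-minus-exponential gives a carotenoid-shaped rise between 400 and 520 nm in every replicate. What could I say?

People will ask whether older cultures simply yield a different concentration of complex, but scaling to the chlorophyll area deals with that.

What bothers me is that "takes on" means incorporation, while my only evidence would be that two things stayed together through a procedure. If the procedure is too mild to shed what is merely resting there, that material is scored as built in. Biofilm imaging has this problem: settled bacteria sit undisturbed in slow flow and count as attached until a faster flush carries them off.

For me, the settled material would be carotenoid on the trimer's surface. If old cultures contribute more, I'd overestimate incorporation and describe remodelling that never occurs. Consistent carryover would replicate beautifully. I don't know that age has this effect, but for now I could only say that the fractions differ.

Photosystem I can keep unequal amounts of loosely bound carotenoid after two gradients, so I'll add a third. After measuring aliquots, I'll dilute both samples twofold without sucrose and run them side by side on 10–30% gradients, at 240,000 × g for 12 hours, with only 0.05% dodecyl maltoside. Then I'll remeasure the trimers and overlay the differences. If the rise disappears while the red region stays constant, I'll call it loose pigment. If it dwindles, I'll spin again. Only if it holds will I propose integral pigment, and confirm that by analysing the repurified samples.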